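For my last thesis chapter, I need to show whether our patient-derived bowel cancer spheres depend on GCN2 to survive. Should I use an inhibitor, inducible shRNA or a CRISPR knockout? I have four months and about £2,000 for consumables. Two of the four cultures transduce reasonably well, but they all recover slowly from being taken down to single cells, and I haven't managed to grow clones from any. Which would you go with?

I'd use inducible shRNA in the two cultures that transduce, backed by an inhibitor across all four. Clonal knockouts are unrealistic in four months, and inducible knockdown lets the spheres recover before you remove something they may need.

Use two independent hairpins against EIF2AK4 and a non-targeting control in a single vector such as Tet-pLKO-puro, ideally picking the best two of four in an easy cell line. Transduce small clusters with 10 µM Y-27632, allow a few days' recovery, then select and keep them as pools. Titrate doxycycline from about 0.1 to 1 µg/ml, refresh it every two days, and give it to the control too, since it can itself induce ATF4. Check GCN2 protein after five to seven days.

Start the inhibitor work now, using A-92 or GCN2iB from about 10 nM to 10 µM. Establish which doses block ATF4 induction after four to six hours without leucine, because low concentrations of GCN2iB can activate GCN2. Killing only well above the blocking dose is probably off-target.

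Let compact spheres form for about three days, then wash out Y-27632 before dosing or inducing, as it can mask killing by GCN2 inhibition. This may not hold for every culture, and some need it to grow, so first compare vehicle and drug with and without it. Check TP53 status too, since mutant cultures may escape killing.

Test both approaches in complete medium first, as compact spheres starve their own cores. Treat amino acid restriction as exploratory, with a starved vehicle control, because it's unsettled whether blocking GCN2 kills or protects glutamine-starved cells. Aim for three independent runs, measuring viability after about six days of inhibitor or ten days of knockdown. Add a death stain, checking the cores from day three, and replate fragments for regrowth, since lower ATP alone doesn't show that cells died.

Allow six weeks for making pools and six for experiments, leaving a month spare. I'd budget roughly £500 for vectors and virus, £300 for inhibitor, £500 for antibodies and £700 for culture and assays. Freeze the pools early, as inducible constructs can silence.

If knockdown is poor by week six, try pooled lentiviral CRISPR with two guides, following whether frameshift alleles decline over successive passages. If time is too short even for that, agreement between both inhibitors would support a more cautiously worded chapter.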